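Dear student,

The antibody MEM154 stains donor immune cells brightly when they carry the V variant of a certain receptor. Engineered lines with that very variant can stain so faintly that they are misclassified, probably because they have fewer receptors.

Neurons offer a companion example. Stripes of a guidance protein repel one population at a dose that another seems to ignore, yet the second gathers on stripes five times stronger. Each time, conditions sufficient for one cell conceal a property of another.

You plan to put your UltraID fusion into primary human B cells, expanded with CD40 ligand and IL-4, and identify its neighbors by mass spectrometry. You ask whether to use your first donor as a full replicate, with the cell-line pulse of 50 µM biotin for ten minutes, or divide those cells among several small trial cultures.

Your pulse, too, was chosen for another cell, and may fall short of what yours need. Like the weaker stripes, it could make a capable population look inert, costing you real neighbors. The stripes are the closer match, since you can raise the dose.

Run the small cultures. In expanded primary T cells that pulse can fail, and one starts at 500 µM for 16 hours. Whether B cells behave alike needs checking, so compare 50 and 500 µM for 2 and 16 hours in normal biotin-containing medium. Adopt the gentlest condition that labels clearly above no-added-biotin cultures, with a pattern unlike GFP-UltraID's.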